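To learn how molecules divide between folding routes, biochemists unfold a fluorescent protein and fit the recovery of its light. A slow part of that recovery probably comes from molecules becoming fluorescent for the first time. If the equations allow only folding, the routes are assigned the wrong shares.

To compare sleep stages, physiologists fit slopes to spectra recorded inside the skull. These spectra have a knee, and its movement tilts a straight-line fit even when the slope beyond it hardly changes. Both analyses forbid something real, which reappears as bias in what they permit.

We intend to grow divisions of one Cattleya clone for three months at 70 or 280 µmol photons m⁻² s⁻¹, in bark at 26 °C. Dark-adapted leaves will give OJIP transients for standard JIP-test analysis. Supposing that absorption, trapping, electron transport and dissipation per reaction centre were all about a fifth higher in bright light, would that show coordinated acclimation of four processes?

Four outputs resting on one untested restriction can all move together when it fails. The JIP-test forbids excitation sharing among photosystems, much as those models forbid maturation or a knee. Sharing probably flattens the initial slope, from which all four fluxes are scaled. Dim-grown orchids appear to share more, although the evidence is narrow, and the resulting underestimate could account for the entire gap.

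Coordinated acclimation would thus be unproven, since a change in connectivity can create or even reverse such differences. For every transient, use the readings at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm) to obtain the curvature C:

W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
VJ = (FJ−F50)/(Fm−F50)
C = (WE−W)/[VJ×W×(1−WE)]

Multiply that transient's four fluxes by 1 + C. Analyse these model estimates beside the originals, and claim firmly only the differences that hold in both.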